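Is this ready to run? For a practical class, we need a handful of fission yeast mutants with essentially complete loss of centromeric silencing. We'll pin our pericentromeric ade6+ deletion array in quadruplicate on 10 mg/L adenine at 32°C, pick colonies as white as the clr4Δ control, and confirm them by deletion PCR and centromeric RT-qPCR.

Yes. Sorting many mutants by an indirect sign can go wrong when small, unrelated effects mimic a partial defect. In these arrays that concerns the pinks, probably because many deletions alter pigment a little. Anyone hunting partial defects should take the upper two of four classes for growth without adenine, whatever the colour.

You want only complete loss, however, and are picking only whites. At that end of the range, colour and growth do about equally well, and most candidates from either are known silencing genes. Pin the low-adenine plates as planned, wait until the red has developed, pick the strains that match clr4Δ, and confirm them as you describe.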